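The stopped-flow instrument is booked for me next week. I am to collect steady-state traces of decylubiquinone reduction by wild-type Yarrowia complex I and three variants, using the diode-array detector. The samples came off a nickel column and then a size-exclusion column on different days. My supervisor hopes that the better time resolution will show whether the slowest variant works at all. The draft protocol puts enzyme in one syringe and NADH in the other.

Faster mixing will not tell me which protein is consuming the NADH. Yarrowia's alternative dehydrogenase, NDH2, can accompany complex I through both columns, and each day's preparation may hold a different amount. It could give an inactive variant a clean trace that piericidin fails to flatten. My donor syringe therefore needs deamino-NADH (dNADH), with which NDH2 is practically inactive.

First, I will check each sample by SDS-PAGE for an additional band around 60 kDa and send any for mass spectrometry. I will use dNADH whatever the gel shows.

Second, I will equilibrate the instrument at 32 °C in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS. After mixing, I want 0.5 µg/mL enzyme, 200 µM decylubiquinone and 200 µM dNADH, allowing for dilution between syringes.

Third, I will collect the same shots with NADH, then repeat both donors with 1 µM piericidin A. The inhibitor goes last so that residue cannot spoil uninhibited runs. Insensitive turnover present with NADH alone will implicate NDH2. Merely subtracting inhibited traces would be risky, as a variant might really be resistant.

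Fourth, I will fit the straight portion of A340 minus A380 and convert the slope to minutes. Specific activity in µmol/min/mg is |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × cell path in cm × final enzyme in mg/mL).

Fifth, I will judge the slow variant against inhibited wild type, both with dNADH. An equal rate that piericidin cannot reduce means background. An inhibited rate well above it calls for an inhibitor titration.

Last, I will measure content with 100 µM dNADH, 500 µM acetylpyridine adenine dinucleotide and piericidin, following A400 minus A450 (3.16 mM⁻¹ cm⁻¹). That value gets its own column. Dividing a baseline rate by low content would create the very residual activity we are hoping to find.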